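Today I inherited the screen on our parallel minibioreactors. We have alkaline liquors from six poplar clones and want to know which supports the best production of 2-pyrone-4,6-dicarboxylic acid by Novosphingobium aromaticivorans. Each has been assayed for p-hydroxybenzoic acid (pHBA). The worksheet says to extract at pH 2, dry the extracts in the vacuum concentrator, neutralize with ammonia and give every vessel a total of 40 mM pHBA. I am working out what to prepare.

Matching pHBA will not match ammonium. Any other acid in those dried extracts takes its own share of base, and the total can approach four ammonium ions per pHBA. At my loading that means 160 mM before pH control, while conversion starts slipping around 100 mM. Extra aromatics would not compensate, and I could end up ranking clones by acid carryover.

So I will set each liquor to pH 5.5, shake it twice with its own volume of ethyl acetate, and draw the pHBA back into successive portions of plain water, assaying as I go. After concentrating to about 75 mM, I will neutralize with ammonium hydroxide.

The worksheet needs a column for R, measured moles of ammonium over moles of pHBA. Feeds far above 1 go back for cleanup. For every vessel, 40 × R plus the controller's ammonium should stay under 100 mM, with doses split to hold pHBA below 20 mM.

This workup has had little replication, so I will check each clone's recovery and reserve a vessel for pure pHBA.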